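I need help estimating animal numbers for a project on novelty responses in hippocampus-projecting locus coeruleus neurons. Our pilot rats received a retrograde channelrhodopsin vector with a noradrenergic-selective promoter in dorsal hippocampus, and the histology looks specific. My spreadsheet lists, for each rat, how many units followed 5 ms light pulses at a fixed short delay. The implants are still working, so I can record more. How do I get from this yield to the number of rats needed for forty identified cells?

The usual calculation divides forty by your short-pulse yield per rat, but that yield may miss a third to a half of light-excited units and inflate your animal request. Retrograde expression gives small photocurrents, which bring these slowly charging neurons to threshold late. Rejecting late spikes buys little protection, because stimulated noradrenergic cells appear to inhibit the cells around them.

Measure the yield again:

1. Give ten to twenty 1 s blue pulses at about 20 mW, spaced 15–20 s apart.
2. Test spike counts against the second preceding each pulse with a paired permutation test, fixing a threshold such as p < 0.01.
3. Count every consistently excited unit whose evoked waveform matches its spontaneous one, even if it fails your 5 ms test. Report latency and jitter descriptively.
4. Divide forty by the revised yield, then allow for failed implants and adequate replication across animals.

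Budget from your own recount, since the expected gain rests on few cells and other groups have had mixed results. Check some slow responders by collision testing from the hippocampus, and include opsin-free controls for light artefacts.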